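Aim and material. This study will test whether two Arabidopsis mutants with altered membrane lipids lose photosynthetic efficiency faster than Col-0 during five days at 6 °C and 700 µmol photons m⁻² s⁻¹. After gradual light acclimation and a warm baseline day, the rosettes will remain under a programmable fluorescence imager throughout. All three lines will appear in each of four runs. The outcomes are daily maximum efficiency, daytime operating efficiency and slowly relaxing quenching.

The same chilled rosettes will receive every saturating pulse for five days, so measurement could itself produce the decline under test. Pulsing more often than hourly can cause substantial inhibition even when the added light is negligible. We therefore fix the daytime interval at 60 minutes, accepting coarser kinetics. Each reading will be followed by only two minutes of darkness before a second pulse gives Fm″, because prolonged darkening may also stress the plants.

Predawn readings will supply Fv/Fm = (Fm − Fo)/Fm. Daytime readings will supply ΦPSII = (Fm′ − F′)/Fm′ and slow NPQ = Fm/Fm″ − 1.

As the safe interval is poorly established, the first analysis will test the schedule. Companion plants of each line will experience the same temperature and light with predawn measurements only, apart from one closing ΦPSII reading. Lower daily Fv/Fm or final ΦPSII in the hourly plants will trigger a repeat at a longer interval.

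We will then compare rates of decline among genotypes, allowing for plant and run. Traits whose variance is dominated by run will be flagged as unreliable.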